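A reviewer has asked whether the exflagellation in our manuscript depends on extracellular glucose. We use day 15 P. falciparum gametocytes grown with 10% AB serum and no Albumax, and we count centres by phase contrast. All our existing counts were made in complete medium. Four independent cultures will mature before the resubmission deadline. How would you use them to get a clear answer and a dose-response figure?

Your counts come from males that receive two things from serum: glucose and, apparently, an unidentified component that makes exflagellation dependable. With 10% serum, glucose-free RPMI still supports a full response. With none, even glucose-rich samples vary widely between runs. Your most important choice is to retain about 0.1% serum from the first wash onwards.

Make 50 mL buffered, glucose-free RPMI containing 50 µL of your AB serum. Add glucose to half at 2 g/L.

Work out the unwanted glucose as serum fraction × serum glucose + culture glucose × rⁿ, where each of n washes leaves a fraction r behind. For serum at 5 mM, the first term falls from 500 µM to 5 µM. The response reaches half its maximum around 100 µM and levels off around 300 µM, so you have ample room.

Give each aliquot three 37°C washes in its matching medium. Move briskly and time them identically, as ATP declines considerably within some 20 minutes of glucose withdrawal. Activate in the same medium plus 100 µM xanthurenic acid at room temperature, and count centres after 20 minutes. Report them relative to that culture's count with glucose and 10% serum. Starved males still round up, so do not score rounding.

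Begin with a serum series spanning 10%, 0.1% and zero, with and without glucose, on at least three cultures. A single run cannot show variability. Pick a concentration that always gives control-level activity with glucose and none without.

For the figure, fix serum there, vary glucose from 0 to 0.1 g/L and fit a four-parameter response. Your calculated background should fall well short of the rise. Include glucose restored only at activation to test for harm from washing.

These starting values have limited, single-strain support. Repeat the calibration if the pool, strain, species or Albumax content changes, and avoid claims about gamete fertility or longer culture.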